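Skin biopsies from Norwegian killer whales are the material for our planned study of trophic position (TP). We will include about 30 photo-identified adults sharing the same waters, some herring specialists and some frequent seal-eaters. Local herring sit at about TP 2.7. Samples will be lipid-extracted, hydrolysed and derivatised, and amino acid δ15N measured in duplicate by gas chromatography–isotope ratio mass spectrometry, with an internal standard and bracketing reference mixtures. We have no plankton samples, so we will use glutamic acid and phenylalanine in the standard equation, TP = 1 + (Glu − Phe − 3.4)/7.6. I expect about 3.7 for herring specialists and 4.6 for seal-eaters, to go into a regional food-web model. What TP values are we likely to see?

The analytical plan is reasonable. Lipid extraction should leave protein-bound nitrogen essentially untouched, hydrolysis converts glutamine to glutamic acid as the standard method assumes, and reference mixtures derivatised alongside the samples account for procedural fractionation. The absence of plankton is not serious either, since phenylalanine carries the baseline within each whale.

The divisor of 7.6 needs closer attention. Besides converting an isotope difference into TP, it imposes the same enrichment on every step in the chain, at a value suited to plankton and many fish. That enrichment arises from how a consumer processes and excretes nitrogen. Whales and seals make urea and eat abundant protein closely matching their needs, and the separation between glutamic acid and phenylalanine is expected to grow much less per step in such animals. Herring specialists have one mammalian step, while seal-eaters have two, so the error should affect both the absolute values and the gap between groups.

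The herring allow a rough estimate. At TP 2.7, their Glu − Phe should be about 16.3‰. If a mammalian step adds an illustrative 3 to 4‰, herring specialists would reach 19 to 20‰, which the equation reads as about TP 3.1 to 3.2. Seal-eaters truly at 4.6 would reach 22 to 24‰, reading as about 3.5 to 3.7. Enrichment in these whales' skin is unmeasured and could be smaller still, and any herring eaten by the seal-eaters would narrow the gap further. Duplicate measurements and thirty animals improve precision but cannot remove this bias.

I would therefore expect calculated values of around 3 for herring specialists, possibly lower, and only a few tenths more for seal-eaters, with overlap plausible. These should not enter the food-web model as true positions. I recommend keeping the sampling and chemistry but using an equation with a separate mammalian enrichment factor, estimated from the herring specialists on the assumption that they sit at 3.7, and carrying its uncertainty into the seal-eaters' estimates.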